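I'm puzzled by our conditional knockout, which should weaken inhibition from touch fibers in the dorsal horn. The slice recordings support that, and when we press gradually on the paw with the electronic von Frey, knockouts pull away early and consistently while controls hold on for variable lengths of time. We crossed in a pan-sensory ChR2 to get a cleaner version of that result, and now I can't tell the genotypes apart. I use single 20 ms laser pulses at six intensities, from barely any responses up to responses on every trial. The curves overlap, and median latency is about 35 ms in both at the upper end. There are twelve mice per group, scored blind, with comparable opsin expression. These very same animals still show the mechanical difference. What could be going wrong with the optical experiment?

Probably nothing is wrong technically. My best bet is that the pulse bypasses the process your knockout affects, so try a slow light ramp. A slow press recruits touch fibers first, giving their inhibition time to build before nociceptors drive withdrawal. A brief pan-sensory flash fires them together, and a 35 ms withdrawal is probably launched by the first fast nociceptor volley, before inhibition can do much. Lowering the intensity doesn't restore the natural order or duration of recruitment. Gradual light may let that inhibition act, though this mechanism is unproven.

Two other explanations are worth considering. Light may recruit too few of the relevant touch fibers, which end deeper in the skin, so neither genotype engages the inhibition. Alternatively, the circuit may need the sustained, asynchronous firing that pressure produces. Your full response range and comparable expression argue against a simple ceiling or an opsin difference.

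I'd try the following in the same mice.

1. Start with a 15 second linear ramp from a mounted source, ending at withdrawal, and measure latency and irradiance. Pilot the range so the faster group withdraws at roughly 1 to 2 seconds, then use that ramp for everyone, at least seven times per mouse, two minutes apart. Compare each mouse's median latency and coefficient of variation (SD/mean), keeping nonresponses as censored at the cutoff. If the idea is right, knockouts should be early and consistent, and controls later and more variable. Confirm on video that the paw stays lit, and check heating in opsin-negative mice. ChR2 desensitizes, so if continuous light works poorly, ramp a 20 Hz train of 2 to 5 ms pulses.
2. Test the mechanism directly by applying gentle touch or vibration that does not itself cause withdrawal, starting a few hundred milliseconds before a pulse that gives about 50 to 70 percent responses. Interleave pulse-only trials. Touch should suppress withdrawal more in controls. This is the best test of the mechanism, since a light ramp doesn't guarantee that touch fibers fire first.
3. Run the reverse comparison with a sudden mechanical tap. If the genotype difference shrinks, timing is the likely explanation.

If touch conditioning separates the groups but optical ramps don't, poor optical recruitment of touch fibers becomes more likely. In that case, use natural touch with a nociceptor-restricted opsin. Keep your existing curves, as they show that the fast withdrawal pathway is intact in the knockouts.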